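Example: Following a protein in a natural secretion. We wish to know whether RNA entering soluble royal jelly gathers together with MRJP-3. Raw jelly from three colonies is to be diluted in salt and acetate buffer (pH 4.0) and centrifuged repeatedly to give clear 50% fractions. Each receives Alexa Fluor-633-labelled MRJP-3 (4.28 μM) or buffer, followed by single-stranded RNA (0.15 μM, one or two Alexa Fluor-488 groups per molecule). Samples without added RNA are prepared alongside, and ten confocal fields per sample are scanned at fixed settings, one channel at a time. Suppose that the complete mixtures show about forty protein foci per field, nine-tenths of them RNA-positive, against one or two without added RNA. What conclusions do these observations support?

The rise from one or two foci to about forty, mostly RNA-positive, suggests that RNA brings MRJP-3 into shared assemblies. Could the dye on the RNA be responsible instead? It would have to gather protein efficiently while present at only 0.15–0.3 μM, at most one dye per fourteen added protein molecules. Alexa Fluor-488 is small and highly water-soluble, and one or two groups offer little scope for bridging proteins compared with the many charged sites along an RNA chain. That makes it an implausible driver, so the first reading holds. RNA promotes MRJP-3 clustering in soluble royal jelly and gathers with the protein in roughly thirty-six foci per field.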